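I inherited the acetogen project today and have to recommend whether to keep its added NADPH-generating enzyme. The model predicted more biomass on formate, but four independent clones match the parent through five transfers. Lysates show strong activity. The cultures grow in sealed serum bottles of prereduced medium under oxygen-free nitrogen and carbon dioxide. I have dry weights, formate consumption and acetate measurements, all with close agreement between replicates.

These bottles contain no oxygen, and that settles how I read the result. An active NADPH enzyme with no benefit on formate would worry me in a respiring, aerated culture. There, formate can inhibit complex IV, and extra NADPH may raise reactive oxygen species until damage offsets the gain. Findings vary between labs, so I would check by growing both strains with and without an antioxidant and looking for an advantage specific to the protected construct.

Here there is no aerobic respiration to inhibit and no oxygen to receive stray electrons. I have no reason to add antioxidant arms.

I will make the ordinary comparison, calculating dry weight gained per formate consumed for each clone and putting a confidence interval on the engineered-to-parent ratio. The acetate measurements will help me check the electron balance. If the interval excludes a useful gain, I will report that the construct does not help under these conditions and recommend shelving it. Flux through the enzyme in living cells, ATP supply and assimilation are the next things to examine.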